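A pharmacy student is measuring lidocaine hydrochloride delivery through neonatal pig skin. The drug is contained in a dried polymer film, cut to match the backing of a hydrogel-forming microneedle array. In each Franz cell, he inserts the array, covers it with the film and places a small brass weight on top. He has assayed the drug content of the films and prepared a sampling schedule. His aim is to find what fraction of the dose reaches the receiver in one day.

**Question 1. In what circumstances is a weight an unreliable way to secure this type of array?**

It is unreliable under a liquid reservoir, such as a drug dissolved in PEG 400. The backing has to remain exposed, and a loose weight that admits liquid can let the needles work free. Cut off from the skin's water, they remain unswollen and deliver nothing. Such experiments need a rigid open grid, clamped into the cell over a thin spacer before the liquid is added.

**Question 2. Which detail decides whether that applies to this student?**

The deciding detail is that his reservoir is a dried film. It lies directly on the backing, and no pool of formulation has to find its way past the brass. The weight can therefore press squarely on both film and array.

**Question 3. How should he proceed?**

He should keep the brass weight and follow his schedule. He then divides the cumulative amount in the receiver, corrected for withdrawn samples, by the film's assayed drug content.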